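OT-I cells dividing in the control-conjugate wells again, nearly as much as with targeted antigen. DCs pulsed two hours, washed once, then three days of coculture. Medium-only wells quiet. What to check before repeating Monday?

Check first for antigen carryover, especially free peptide in the conjugates. OT-I cells respond to picomolar peptide, so one wash can leave plenty for a three-day culture. Free peptide also loads MHC I directly during the pulse, and washing won't undo that. If you coupled minimal SIINFEKL, the attached peptide can itself bind DCs and deliver even a clean control conjugate. Otherwise, next likeliest is a dose high enough for ordinary pinocytosis to hide the targeting advantage, followed by uptake of the control through aggregates or Fc receptors.

Before Monday, clean up both conjugates by SEC, which removes free peptide and aggregates together. Failing that, spin hard and do several exchanges in a 50 kDa concentrator, saving the first filtrate. If your antigen is whole ovalbumin, use SEC, since a concentrator won't remove it reliably. Check that both conjugates carry similar amounts of antigen, too.

On Monday, titrate both in tenfold steps from 1 µg/ml down to 0.1 ng/ml. Fc block, pulse, wash three or four times and move the DCs to a fresh plate, because conjugate sticks to plastic. Run a parallel pulse for 30 minutes on ice, washing before warming, which limits fluid uptake but still allows binding through the peptide or any attached CpG. Keep the medium wells and add a peptide positive control.

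A few extra wells will separate the causes. Put the last wash onto unpulsed DCs with OT-I cells, where division means carryover. Test the saved filtrate the same way for free peptide. Alternatively, pulse lightly fixed, well-quenched DCs, which can present free peptide but can't process conjugate. If those are quiet and the control response disappears on dilution or with the cold pulse, it was probably nonspecific uptake.

Judge the result by the shift between the dose curves, since some control response at the top is normal, and read at about 60 hours, before division saturates. If the curves still overlap, confirm that the targeted conjugate binds your DCs and try competing it with excess unconjugated antibody. Stain with the control conjugate and bare isotype too. If only the conjugate binds, preincubate with 15 µM free SIINFEKL for 15 minutes, in staining tubes only. Loss of staining implicates the peptide, so rebuild with a longer one or fused ovalbumin. If you're using GM-CSF marrow cultures, splenic DCs of the appropriate subset often give a cleaner comparison.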